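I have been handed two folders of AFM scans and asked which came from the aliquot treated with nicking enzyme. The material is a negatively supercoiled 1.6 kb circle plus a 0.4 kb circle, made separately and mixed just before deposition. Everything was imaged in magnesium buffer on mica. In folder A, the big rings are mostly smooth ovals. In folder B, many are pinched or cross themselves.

My instinct says A is nicked. Could it be backwards? That can happen when small rings are interlinked right-handedly: the link folds a nicked ring into a positive loop, whereas negative supercoiling opposes the loop and keeps few crossings of its own on magnesium-treated mica. But these circles were only mixed, so there is no link to induce writhe. I'll count self-crossings on isolated large rings in each folder and assign the lower average to the nicked aliquot, as usual. I expect that to be A.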